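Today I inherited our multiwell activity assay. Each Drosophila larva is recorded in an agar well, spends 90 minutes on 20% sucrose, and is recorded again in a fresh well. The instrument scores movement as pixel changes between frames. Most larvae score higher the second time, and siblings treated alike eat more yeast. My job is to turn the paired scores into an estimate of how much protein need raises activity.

Between the two recordings, every larva sits on 0.58 M sugar, which takes water from it while it goes without protein. Pairing removes differences between individuals, but both needs still develop in the same animal. The siblings' feeding shows protein appetite without identifying what raises activity.

I need a third recording. After the second, I will randomly assign larvae to 15 minutes on plain water or 15 more on sucrose. Fed larvae will go through the same transfers. If only the water group falls to fed levels, the rise points to water balance, since no protein was returned. Whatever remains may be nutritional, though I cannot simply call it protein hunger.

Water is known to restore baseline crawling, but pixel change also counts head movements, so I must confirm the rescue on this instrument. I will keep recordings and rinses short to limit accidental rehydration.

In siblings, I will measure drinking and check that complete food with 20% sucrose leaves yeast intake normal. For now, the paired scores estimate only the overall effect of sucrose exposure.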